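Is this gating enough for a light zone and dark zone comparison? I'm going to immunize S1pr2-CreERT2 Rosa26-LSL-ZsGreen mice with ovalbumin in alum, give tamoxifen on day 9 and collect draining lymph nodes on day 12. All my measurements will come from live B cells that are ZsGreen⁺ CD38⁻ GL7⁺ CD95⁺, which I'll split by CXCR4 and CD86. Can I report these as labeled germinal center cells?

Yes, you can report them that way.

This driver causes trouble when its label is taken as proof that a memory cell came from a germinal center (GC). It marks activated B cells too, and after protein immunization up to about half of labeled memory shows little recent division and may not be GC-derived. Labs differ in what they find, so people studying memory should check their labeled cells and, if they are mixed, add a division reporter or confine their claims to switched memory.

Every cell you will measure, however, is CD38⁻ GL7⁺ CD95⁺. Those markers identify it as a current GC cell without any appeal to its history. Activated cells and memory cells are CD38⁺, so they fall outside your gate whether or not they are green.

Gate live single B cells, select the GC population and then take the ZsGreen⁺ cells. Score CXCR4-high CD86-low cells as dark zone and CXCR4-low CD86-high cells as light zone, and report the proportions for each mouse as planned.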